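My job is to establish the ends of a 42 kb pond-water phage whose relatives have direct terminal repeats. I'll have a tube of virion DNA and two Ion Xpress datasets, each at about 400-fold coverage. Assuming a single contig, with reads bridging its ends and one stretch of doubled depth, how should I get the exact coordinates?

An unfinished assembly is the obvious fear, but bridging reads answer that. My instinct is to find read-edge peaks, then confirm them against coverage and the second dataset. Yet everything on that list lies downstream of one procedure, and an upstream fault would pass into every check. Cell biologists risk this when they time several cargoes released from one kind of tether, since slow release could make them all seem slowly transported.

If my libraries shortchange terminal DNA, I'll confidently underestimate the repeat. Ion Torrent peaks can sit some 75 bp inside one terminus even with the other exact, and the reason is unknown.

So the peaks give me only candidates and a likely minimum length. I'll place outward primers within the repeat, 150–250 bp from each, and Sanger-sequence the virion DNA well past them. Where the signal halves and an untemplated A appears, I'll record the base before it.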